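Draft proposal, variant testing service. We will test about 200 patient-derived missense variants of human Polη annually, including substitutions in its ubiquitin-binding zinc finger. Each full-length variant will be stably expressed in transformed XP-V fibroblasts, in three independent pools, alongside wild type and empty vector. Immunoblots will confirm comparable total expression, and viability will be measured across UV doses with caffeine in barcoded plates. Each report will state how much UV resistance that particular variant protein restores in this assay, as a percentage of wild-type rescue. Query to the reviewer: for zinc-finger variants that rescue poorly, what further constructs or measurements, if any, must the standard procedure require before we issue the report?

The quantity reported is the rescue delivered by a particular protein in a defined assay. An additional requirement is justified only if its absence could make that percentage wrong.

A zinc-finger substitution may do more than weaken ubiquitin binding. It may unfold the domain, disturb neighbouring PCNA-binding or nuclear localisation sequences, or alter modification of the polymerase itself. Poor rescue therefore cannot establish that lost ubiquitin binding is responsible. Each of these effects, however, is a real consequence of the patient's substitution and properly belongs in the result. Domain deletions, binding assays and focus counts would distinguish mechanisms that the report does not claim. Reduced abundance is already covered by the immunoblots.

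The vector brings integration effects and selection pressure along with the coding sequence. Three independent pools average over insertion sites and expose inconsistent behaviour, while empty vector sets the corresponding baseline. Expression above the natural level could conceal a mild defect, but would hardly explain poor rescue beside comparably expressed wild type. Transformation alters the fibroblasts' damage responses, yet that background is shared by every construct.

Caffeine inhibits checkpoint signalling and has some toxicity of its own. Here it deliberately increases dependence on Polη, and both reference lines receive it. A variant might perform differently without caffeine, but the statement is expressly confined to this assay. The barcodes label plates and never enter the cells, while the UV dose series prevents the result from resting on one uninformative exposure.

No further constructs or measurements should be required. Issue reports for poorly rescuing zinc-finger variants under the standard procedure, as a percentage of wild-type rescue in this assay. Confidence is high that the existing controls support that statement.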